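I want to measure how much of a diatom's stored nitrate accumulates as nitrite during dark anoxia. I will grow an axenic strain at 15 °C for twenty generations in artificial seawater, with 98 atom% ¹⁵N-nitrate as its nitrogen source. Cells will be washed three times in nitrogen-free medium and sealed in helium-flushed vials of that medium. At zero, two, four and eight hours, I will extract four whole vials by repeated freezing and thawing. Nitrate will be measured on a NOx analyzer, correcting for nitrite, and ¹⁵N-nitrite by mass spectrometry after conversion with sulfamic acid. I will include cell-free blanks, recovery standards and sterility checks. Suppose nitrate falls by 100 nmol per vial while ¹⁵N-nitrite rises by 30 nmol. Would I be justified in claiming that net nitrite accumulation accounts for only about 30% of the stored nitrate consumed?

Your ratio compares labelled nitrite with total nitrate, so it works only if the stored nitrate carries the label. After twenty generations, the inoculum's original nitrogen has been diluted about a millionfold, and the store should be close to the medium's 98 atom%. Allowing for the remaining 2% changes 30 nmol to about 30.6. Sulfamic acid pairs each nitrite nitrogen with one of its own, so labelled nitrite gives nitrogen gas of mass 29, one molecule for one. There is no sizeable unlabelled pool for that measurement to miss.

Could nitrate seem to disappear without being consumed? Leakage from cells would mislead you if you analysed only pellets, but whole vials retain both nitrate and nitrite wherever they have moved. Three washes should leave little external nitrate, so the starting pool is essentially what the cells brought with them. Your nitrite correction also matters, because the analyzer would otherwise count newly formed nitrite as remaining nitrate, and you have included it.

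Loss of nitrite during handling would make the fraction too low. However, its chemical loss is chiefly a problem in acid, whereas seawater is mildly alkaline, and recovery standards carried through the extraction would expose a loss large enough to turn most of the product into 30%. Repeated freezing and thawing should release both small ions well. Bacterial consumption is addressed by the axenic culture and sterility checks, and reagent contamination by the blanks.

The cells may well make more nitrite than you find and reduce some of it onward, for example to ammonium. That would undermine a claim about total nitrite production, but you have specified net accumulation, which is exactly what remains after such turnover. You need not identify the other 70 nmol to say that it did not accumulate as nitrite.

So yes, provided those controls behave, I would make the claim with confidence and leave the design alone. State it as about 30% over the interval measured, with the uncertainty from your replicate vials.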